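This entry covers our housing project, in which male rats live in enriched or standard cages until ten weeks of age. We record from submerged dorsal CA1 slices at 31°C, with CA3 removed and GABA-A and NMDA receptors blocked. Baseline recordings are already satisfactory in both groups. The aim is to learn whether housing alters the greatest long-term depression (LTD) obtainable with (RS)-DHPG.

1. Include 1 mM and 3 mM alongside vehicle, 10, 30, 100 and 300 µM, using separate slices. The familiar 100 µM is close to the dorsal EC50, roughly 120 µM, and misses about half the available LTD.

2. Dissolve the drug freshly in saline (3.7 mg per 20 mL for 1 mM) and check the pH. Weak aqueous stocks dilute the bath appreciably.

3. Keep only the first four complete dorsal slices, cut identically, because LTD varies with origin and preparation.

4. Run input/output curves before the ten-minute application and 40 minutes afterwards. Fit EPSP slope against fibre volley amplitude to control for recruitment, then calculate LTD (%) = 100 × (1 − final gradient / initial gradient).

5. Fit variable-slope Hill curves and compare maxima and EC50 values by separate extra sum-of-squares F tests, since housing could change either.

6. Require a well-constrained plateau and similar LTD at 1 and 3 mM, because support for this range is slim.

7. Verify steady volleys and prevention by combined mGlu1 and mGlu5 antagonists, as millimolar selectivity cannot be assumed.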